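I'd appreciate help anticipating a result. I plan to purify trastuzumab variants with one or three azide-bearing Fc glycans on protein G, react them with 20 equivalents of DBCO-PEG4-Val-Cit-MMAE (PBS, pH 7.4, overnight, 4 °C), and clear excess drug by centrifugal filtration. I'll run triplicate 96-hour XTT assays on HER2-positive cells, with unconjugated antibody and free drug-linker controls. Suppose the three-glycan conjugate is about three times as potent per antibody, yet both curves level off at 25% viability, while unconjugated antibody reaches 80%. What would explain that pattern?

I start with what sets each part of the curve. Both conjugates should bind HER2 and internalise similarly, since the modifications are on the Fc. If three glycans carry roughly three times as much MMAE, a third as much antibody delivers the same dose. Once enough arrives to block mitosis in the susceptible cells, extra drug adds little.

Does XTT make that floor misleading? It stands in for cell number by assuming similar metabolism per cell, whereas MMAE leaves some cells arrested, enlarged and still reducing dye. Slowly cycling cells may also survive 96 hours. If controls double twice, complete arrest alone would give roughly 25%. That affects what I call the plateau, but leaves the potency comparison intact.

I also wonder about hydrophobic drug-linker surviving filtration. Both reactions start with the same excess, though, so carryover wouldn't naturally favour the three-glycan version. The uncleaved linker is also generally much less potent than targeted conjugate, and your free drug-linker curve will show whether residual amounts could matter.

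My reading is that greater drug loading shifts the curve left, while the cells' response to MMAE over 96 hours sets the shared floor. Trastuzumab alone gives its usual modest growth inhibition, so the drop from 80% to 25% reflects the payload. I'd expect the curves roughly to overlap when plotted against MMAE concentration using measured drug-to-antibody ratios, and I wouldn't read the remaining 25% as a resistant population.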